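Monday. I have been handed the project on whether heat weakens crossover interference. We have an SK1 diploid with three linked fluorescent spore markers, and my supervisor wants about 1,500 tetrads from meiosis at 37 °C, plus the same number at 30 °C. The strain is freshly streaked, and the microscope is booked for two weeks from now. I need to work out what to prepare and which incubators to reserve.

My first instinct is to book a shaker, but 37 °C is near the top of SK1's range. Liquid acetate could leave me with hardly any asci, whereas most cells should sporulate on agar. Retreating to 34 °C or a brief heat pulse would change our question. So I need plates, including for the controls, or I will confound heat with method.

Today I'll pour 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, and start three colonies in 5 mL YPD each at 30 °C. Tomorrow each pellet goes into 450 µL water, with 150 µL spread per plate. I can skip acetate pregrowth. Ten days of incubation gets me to Friday, so Monday's imaging is just within the three-day scoring window.

I'll scrape a quarter lawn into 1 mL water, leave the asci undigested, and count 200 cells twice. I can't assume our marked derivative behaves like its parent, and some asci will be incomplete. Dividing 1,500 by the four-spored fraction of all cells tells me how many to screen. I'll also require 2:2 segregation of each color, since lost fluorescence could pass for a crossover.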